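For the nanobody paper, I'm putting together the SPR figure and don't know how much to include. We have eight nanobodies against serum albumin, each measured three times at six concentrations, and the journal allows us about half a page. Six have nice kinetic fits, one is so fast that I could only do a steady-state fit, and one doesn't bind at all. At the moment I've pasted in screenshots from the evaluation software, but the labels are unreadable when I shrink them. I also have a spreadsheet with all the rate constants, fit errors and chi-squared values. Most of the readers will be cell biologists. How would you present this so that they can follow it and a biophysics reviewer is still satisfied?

I'd show eight small sensorgrams in two rows of four, with a compact table underneath. Cell biologists can compare the shapes, and a reviewer can judge every fit.

Export the reference- and blank-subtracted data and replot them at final size, with 7 to 8 point labels and a shared time axis. Show one representative series per nanobody, with concentrations in shades of one colour and fits as thin black lines. Put the name and KD in each panel, order them by affinity, and label association and dissociation on the first. Give the fast binder an inset of plateau response against concentration, and plot the non-binder on a comparable scale so that its noise isn't magnified.

The table needs only association rate, dissociation rate and KD, as mean and SD of the three runs, to two significant figures. Replicate scatter is more informative than fit errors. Mark the fast binder's rates as too fast to determine, and report the negative as no binding detected up to your highest concentration. If space runs out, move the table to the supplement, alongside the replicates, residuals, chi-squared and Rmax values.

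In the legend, state the albumin species, immobilised partner, concentrations, temperature and model, and tell readers that a slower fall means a longer-lived complex.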